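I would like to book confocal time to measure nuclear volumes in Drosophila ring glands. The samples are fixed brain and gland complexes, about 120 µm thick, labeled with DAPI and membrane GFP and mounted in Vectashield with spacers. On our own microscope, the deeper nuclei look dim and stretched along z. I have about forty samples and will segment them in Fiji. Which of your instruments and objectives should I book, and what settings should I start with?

Book a point-scanning confocal with a 63x/1.3 glycerol objective, or 60x/1.3 silicone as second choice. Your dim, stretched nuclei most likely reflect refractive index mismatch, and glycerol immersion closely matches Vectashield. Check that the working distance covers your spacers.

Mount glands nearest a #1.5 coverslip and adjust the correction collar at mid-gland depth. Start with sequential 405 and 488 nm excitation, a 1 Airy unit pinhole, 0.15 µm pixels, 0.4 µm z steps, 12 bits and twofold averaging. Ramp laser power with depth, avoiding saturation. If only oil is available, remount in a medium near index 1.52.

Book a two-hour pilot, then allow roughly 15 minutes per gland. Test your Fiji segmentation first, checking voxel calibration and filling nucleolar holes. Similarly mounted 10 µm fluorescent beads will reveal any remaining stretch.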